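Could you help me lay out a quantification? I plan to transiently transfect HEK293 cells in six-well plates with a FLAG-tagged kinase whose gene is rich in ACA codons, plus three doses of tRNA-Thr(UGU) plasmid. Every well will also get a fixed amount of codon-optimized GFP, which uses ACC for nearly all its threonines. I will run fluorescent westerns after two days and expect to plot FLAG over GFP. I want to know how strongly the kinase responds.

Change the denominator before you do anything else. In transiently transfected HEK293 cells, tRNA-Thr(UGU) raises codon-optimized GFP in a dose-dependent way, with or without a target plasmid. The anticodon matches ACA, but the reporter rises even with nearly all its threonines encoded by ACC. Your plot would show the kinase's fold change divided by GFP's, so it would understate the response most wherever GFP rises most.

Here is how I would run it.

1. Keep the kinase and GFP plasmid amounts fixed. Include a condition with no tRNA plasmid, and use empty vector to equalize DNA mass across the doses.
2. Add two conditions without kinase. One gets GFP with your highest tRNA dose, and the other gets GFP with an equal mass of empty vector.
3. Repeat the whole set as independent transfections. You will be using a loading reference, which cannot correct for how much plasmid entered the cells, so you need these repeats to average over delivery.
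4. Image a total protein stain before probing. Divide each FLAG band and each GFP band by the stain in that lane. A stable endogenous protein is also workable. Neither reference is guaranteed to ignore the tRNA, so name the one you use on the axis.
5. At each dose, divide corrected FLAG by corrected FLAG in the empty-vector condition. Do the equivalent calculation for GFP, then average each across transfections.
6. Compare GFP per total protein between the two kinase-free conditions. A reproducible difference shows the reporter responding to the tRNA in your own hands, with no contribution from the kinase.

Expect the GFP curve to climb, and treat that as one of your findings. Make the figure with two panels, one for kinase and one for GFP, and read the strength of the kinase response from its own panel.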